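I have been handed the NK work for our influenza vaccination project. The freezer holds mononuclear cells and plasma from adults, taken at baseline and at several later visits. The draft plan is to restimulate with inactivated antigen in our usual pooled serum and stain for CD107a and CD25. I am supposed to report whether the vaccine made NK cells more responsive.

What would actually differ between my wells? The pool supplies the same anti-influenza IgG throughout, and that already lifts both markers, so I could easily miss a real effect. Nor can CD25 stand for T cell help. It needs IgG and type I interferon, while blocking IL-2 does nothing detectable.

To see the cells change, I need IFN-γ. I'll divide one serum lot, strip half on protein G and check it by ELISA. Baseline and two-week cells get thawed together, rested 4–6 hours and cultured for 18 hours in each serum at 10%, with and without antigen. After background subtraction, I'll take week two minus baseline within each serum. I also need cytomegalovirus serology, since positive donors may show their gain only with 5 ng/ml IL-12 plus 50 ng/ml IL-18.

To see the antibodies change, I'll put each person's before and after plasma on their baseline cells and read CD107a, one vaccine type at a time. Intramuscular vaccine may raise it, but other groups' results conflict. I'll check the direction myself, and test whether depletion really spares IFN-γ here.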